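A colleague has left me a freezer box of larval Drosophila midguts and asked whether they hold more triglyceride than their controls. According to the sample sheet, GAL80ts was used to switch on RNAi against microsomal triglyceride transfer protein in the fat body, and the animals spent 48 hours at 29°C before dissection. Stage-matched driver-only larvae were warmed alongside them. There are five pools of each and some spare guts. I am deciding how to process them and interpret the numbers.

Ordinarily I would just compare the endpoint samples, and the weakness of doing so is that one late harvest can miss a passing response. That happens with dominant-negative dynamin in enterocytes, where droplets peak early and have mostly faded after a day, perhaps because uptake suffers as well. For that genotype I would ask for fresh guts at around 6 hours.

These larvae, however, were depleted of microsomal triglyceride transfer protein. That restricts lipoprotein production and gives lasting retention in the gut, and nothing here targets enterocyte dynamin. Forty-eight hours is a reasonable allowance for RNAi to take effect, so I have no reason to repeat the collection or run an early time course.

I will use the box as it is. First I will measure total triglyceride in the spares to decide how much internal standard to add. Then I will extract both genotypes in one batch, normalise each pool to its polar lipid, and compare the groups with pools as replicates. I will interpret higher triglyceride as retention from impaired export.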